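Blood cards exist to hold a sample steady until it can be analysed. Yet I read that the metabolite NAD+ falls on the cards and can climb in their frozen water extracts, the climb probably driven by enzymes that outlive drying.

Refrigerating cattle blood has a similar purpose, but its neutrophils, a kind of white cell, begin dying within hours anyway. Changing the anticoagulant buys no time. In both cases, I'd be trusting a preservative step that leaves the damaging process running.

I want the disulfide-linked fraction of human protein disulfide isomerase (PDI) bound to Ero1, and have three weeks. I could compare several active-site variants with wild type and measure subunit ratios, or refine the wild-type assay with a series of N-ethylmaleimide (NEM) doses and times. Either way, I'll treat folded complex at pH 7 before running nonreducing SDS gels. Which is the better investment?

NEM is my preservative, so what does it leave running? PDI's resolving cysteine is apparently buried, and persists like those enzymes, cleaving the adjacent link once SDS opens the protein. My titration would resemble swapping anticoagulants: every condition would agree, and I'd mistake a low plateau for complete trapping. Unlike the blood workers, I can't escape by analysing sooner, since every sample must be unfolded.

I'll take the first route, because wild-type gels supply only a lower bound. I'll change each resolving cysteine to alanine separately, expecting Cys400 to matter, and use 20 mM NEM for 10 minutes throughout. I'll accept only a mutant complex that migrates like wild type. As it may overstate natural linkage, I'll report its value with the wild-type minimum and the ratio from a reducing gel.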